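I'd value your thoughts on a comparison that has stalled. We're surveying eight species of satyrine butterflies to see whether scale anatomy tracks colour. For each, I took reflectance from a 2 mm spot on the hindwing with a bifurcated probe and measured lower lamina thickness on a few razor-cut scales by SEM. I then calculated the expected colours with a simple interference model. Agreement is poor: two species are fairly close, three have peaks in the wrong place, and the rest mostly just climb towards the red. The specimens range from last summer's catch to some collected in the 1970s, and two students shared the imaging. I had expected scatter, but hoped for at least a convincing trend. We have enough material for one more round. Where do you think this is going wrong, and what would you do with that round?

Most likely the measurements describe different things. A 2 mm spot averages hundreds of overlapping, pigmented scales plus membrane, while your model describes one clear film. The likely problems, in order, are these:

1. Melanin masks the interference, producing that climb towards red. Measure isolated scales underside up on a microspectrometer, and add absorption to the model using transmittance in immersion oil.
2. The SEM thicknesses are biased. Oblique views, smeared cuts and coating all matter, since a 20 nm error moves the main peak by roughly 40 nm or more. Use fractured edges viewed squarely, and have both students measure the same images blind.
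3. The scales aren't comparable. Cover and ground scales can differ, so standardise type and position.
4. The model needs calibrating. Even with good sections, lamina peaks can lie 40 to 80 nm to the red of predictions. This isn't seen in every lab, so check the direction and size of your own shifts.

Age mainly fades pigment, so I'd rank it lower, but favour recent specimens.

Before spending the round, take single scale spectra from one good, one shifted and one red-climbing species. If the predicted peaks appear, the probe measurement was the problem. If they have the right shape but sit consistently to the red, suspect the model. If they remain displaced in other ways, suspect thickness, and check with FIB or TEM.

Then take spectra and SEM from the very same scales, ideally five from each of three individuals per species, splitting every species between students. Fit any steady offset on some individuals and test it on the rest. If laminae then match their own spectra but not the wing's, you have a result: pigment and stacking dominate the colour.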